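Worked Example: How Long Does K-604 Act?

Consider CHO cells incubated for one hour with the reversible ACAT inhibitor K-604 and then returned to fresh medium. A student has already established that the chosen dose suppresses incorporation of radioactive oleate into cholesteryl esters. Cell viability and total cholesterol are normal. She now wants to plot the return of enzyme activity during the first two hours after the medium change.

Her normal cholesterol reading offers false reassurance. When ACAT stops, its substrate quickly accumulates in nearby membranes without necessarily changing the cellular total. An oleate pulse after washout would register this surplus along with returning enzyme activity, and could rise well beyond the control. No normalization to bulk protein or lipid separates the two contributions.

She should instead assay solubilized enzyme at a fixed, excess cholesterol concentration. At each time, she lyses treated and identically washed vehicle wells in buffer containing 2.5% CHAPS and 1 M KCl. Ten microliters of lysate go into 100 µL of micelles composed of 1.8 mM cholesterol, 11.1 mM phosphatidylcholine and 9.3 mM taurocholate. After five minutes on ice, she adds about 10 nmol albumin-complexed radioactive oleoyl-CoA and incubates for ten minutes at 37°C. Extraction and TLC isolate the ester for counting.

Within the assay's linear range, blank-corrected counts per milligram, divided by the corresponding vehicle value, give fractional recovery. K-604 inhibition carries through this preparation, so wells harvested before washing anchor the curve.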